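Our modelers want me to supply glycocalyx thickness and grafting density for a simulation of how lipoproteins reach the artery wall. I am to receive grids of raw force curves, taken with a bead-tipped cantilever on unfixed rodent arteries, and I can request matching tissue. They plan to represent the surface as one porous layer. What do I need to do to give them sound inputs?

First I need to know whether one layer describes this surface. Excised mouse aorta can have covered patches that fit long and soft beside depleted ones that fit short and some five times stiffer, and I should watch for that here. An average would hand the modelers a continuous, middling coat that matches neither. My bet is that the short lengths come from cells getting stiffer as the bead sinks in, though I wouldn't rule out some flattened coat.

For each curve, I'll fit force near peak load with F = (16/9)E√R δ^(3/2), using bead radius R and indentation δ. That gives the deep modulus E and contact position Z₀. Next comes separation, h = Z₀ − Z + d + δ, where d is deflection and Z is piezo position, increasing toward the artery. I'll get length L and grafting density N from F = 50k_BT R N^(3/2) L exp(−2πh/L), with k_BT the thermal energy, keeping to 0.2 < h/L < 0.9.

The step that matters most is putting a few hundred curves on a plot of log E against log L. One long, soft cloud lets me pool. Two clouds mean I request matching tissue and give it 2 h in 5 U/ml hyaluronidase. I want to see points cross into the short, stiff cloud without the centers moving much. Anything else sends me to a glycocalyx stain before I label sites.

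If the split does follow coat loss, my first shot will be sorting the curves. I can fit two Gaussian components to the logged pairs, take the best of 1000 random starts capped at 500 iterations each, and put every curve where its membership probability is higher.

In that event, I'll send L and N from covered sites only, give the covered fraction as a third input, and ask for a simulation with two kinds of surface.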